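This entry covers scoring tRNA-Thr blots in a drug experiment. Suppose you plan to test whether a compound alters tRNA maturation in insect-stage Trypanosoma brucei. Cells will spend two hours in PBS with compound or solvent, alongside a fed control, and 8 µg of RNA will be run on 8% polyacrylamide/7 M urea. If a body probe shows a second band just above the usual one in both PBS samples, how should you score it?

Scoring it as precursor would mistake starvation-induced trimming for blocked maturation. Under these conditions, tRNA-Thr missing CCA runs above intact tRNA-Thr, though three nucleotides shorter.

Deacylate with mild alkali, then blot with and without adapter ligation, using a splint requiring complete CCA. If alkali removes the extra band, treat it as charged tRNA. If leader or trailer probes detect it, investigate precursors. If ligation is inconclusive, check its efficiency and sequence both bands. If the upper band persists, lacks precursor sequences and stays put while the lower shifts, score it as tailless and compare upper/(upper + lower) between treatments.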